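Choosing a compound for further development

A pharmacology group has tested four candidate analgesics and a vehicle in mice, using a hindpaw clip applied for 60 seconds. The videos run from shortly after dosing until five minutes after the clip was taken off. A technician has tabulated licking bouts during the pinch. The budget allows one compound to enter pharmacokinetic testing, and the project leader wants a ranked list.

Ranking by the fall in licking could put a compound that worsens pain in first place. Licking declines with relief, but it can also decline when an intense response turns to paw shaking.

Rescore the videos before ranking. Mark the start and end of each shaking and licking episode before, during and after the pinch, and report seconds and bouts. Compare each compound with vehicle on shaking time during the pinch, licking during the pinch, and licking after release.

Set aside any compound that increases shaking and leaves mice licking after controls have settled, since this indicates sensitization. Retain those that lower responding without substituting another pain behavior, such as jumping, or impairing open-field movement. The baseline shows whether dosing alone provokes shaking or licking.

If ranking requires one number, use (shaking seconds + licking seconds) / observed seconds for the clip period, counting overlap once. This fraction is unvalidated and can conceal a switch, so display its components. Competition between the behaviors is likely but unproven; look for it in individual timelines. Confirm the leading candidate with another sustained stimulus.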